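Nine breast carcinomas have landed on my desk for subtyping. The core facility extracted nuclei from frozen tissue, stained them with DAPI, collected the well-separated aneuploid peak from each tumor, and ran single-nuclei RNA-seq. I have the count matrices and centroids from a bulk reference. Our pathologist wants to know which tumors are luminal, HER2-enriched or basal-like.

Summing a whole library can mislead when normal nuclei are mixed in and tug the profile toward references rich in those cells. Here the core collected only aneuploid nuclei, so the diploid stroma, lymphocytes and normal ducts were left behind at the sorter. I'll simply total all good-quality nuclei per tumor, put the profiles on the reference's scale, and classify as usual. Bulk labels don't transfer equally well in everyone's hands, so I'll check the calls against subtype markers and any matching bulk samples.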